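Dear student,

Read hastily, every labelled neuron near a rabies tracer's starting cell looks connected to it. But the receptor that admits the tracer, supposedly switched off outside chosen cells, apparently leaks enough to let it directly into bystanders, inflating local connections.

Similarly, a protein mutated at one residue to stop a plant virus protease from cutting it can still be cut, probably at a site one residue over. Both designs promise "none" and can deliver merely "less".

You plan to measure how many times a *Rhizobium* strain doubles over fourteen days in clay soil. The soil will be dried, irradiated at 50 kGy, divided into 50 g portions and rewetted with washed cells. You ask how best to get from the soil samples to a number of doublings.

Your plan has its own assumed zero, and anything left over will pass for signal. Irradiation corresponds to the switch or mutation, and surviving bacteria to the stray labelling or cutting. Your leftovers can also reproduce, adding doublings that your strain never made, so a test on day zero won't suffice.

Even 50 kGy doesn't guarantee sterility: *Deinococcus* can survive heavy irradiation in dried soil, although the evidence is limited. Incubate and plate rewetted samples first. If anything grows, autoclave every moist portion for 20 minutes at 123°C and retest. Plate uninoculated bottles at every sampling, and identify colony types by strain-specific PCR. Then calculate doublings as log2(fN/N0), where N is the total count, f the confirmed fraction and N0 the day-zero inoculant count.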